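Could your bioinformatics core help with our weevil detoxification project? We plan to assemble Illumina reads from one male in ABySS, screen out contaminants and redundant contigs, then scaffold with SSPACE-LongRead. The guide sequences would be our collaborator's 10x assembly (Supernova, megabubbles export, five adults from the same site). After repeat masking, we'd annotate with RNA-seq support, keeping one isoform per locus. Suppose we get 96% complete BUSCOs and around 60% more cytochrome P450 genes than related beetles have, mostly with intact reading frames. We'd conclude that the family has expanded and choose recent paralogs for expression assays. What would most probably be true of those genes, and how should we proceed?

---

A P450 expansion in a plant-feeding beetle is plausible, and one male, redundancy filtering and one isoform per locus would normally reassure me about the count. If the extra genes were false, where could they have entered?

The redundancy filter runs before scaffolding, so nothing checks what that step adds. Supernova's megabubbles export writes alternative haplotype arms as separate records, and pooling five adults adds further variation. One locus can therefore appear in several guide sequences. SSPACE-LongRead treats these as long reads, without knowing which are allelic. It normally leaves gaps as Ns, so I wouldn't expect it to import the collaborator's genes directly. However, contigs with conflicting neighbors can be treated as repeats and placed more than once, and any surviving allelic contigs can be built into parallel scaffolds. A cleaned assembly could thus become redundant again.

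Would the proposed evidence expose that? Copied genes retain intact reading frames and attract RNA-seq alignments. Keeping one isoform per locus doesn't merge separate scaffolds, and 96% complete BUSCOs includes duplicated ones. Worse, artificial copies would look like the youngest paralogs, exactly the genes chosen for assays.

I think it more likely than not that much of the excess, especially the nearly identical pairs, would be single loci represented twice, although some real expansion could remain.

I would scaffold with a single pseudohaplotype export, purged of redundant sequence, in place of the megabubbles. Then I would validate each candidate pair against the male's own data, requiring distinct source contigs before scaffolding and full single-copy read depth for each member. False autosomal pairs should split the reads and show about half depth, bearing in mind that X-linked genes in a male do so naturally. Only copies that pass should count toward an expansion or go into expression assays.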